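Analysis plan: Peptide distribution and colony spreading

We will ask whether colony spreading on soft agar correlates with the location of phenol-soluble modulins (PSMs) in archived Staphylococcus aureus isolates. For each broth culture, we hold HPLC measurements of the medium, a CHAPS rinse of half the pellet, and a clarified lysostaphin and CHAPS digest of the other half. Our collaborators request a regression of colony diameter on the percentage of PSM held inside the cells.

These measurements cannot establish that percentage. Subtracting rinse from digest assumes the digest contains everything, yet lysis before CHAPS extraction lowers recovery below that of rinsing intact cells. Released proteins or lipids may bind the peptides. The regression could therefore track extraction losses.

We will instead express amounts per milliliter of culture and regress diameter on the surface share of recovered PSM, calculated as rinse / (rinse + medium). Digest values will enter no total.

Because the shortfall is poorly characterized across strains, we will report each isolate's digest-to-rinse ratio solely as a recovery check.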